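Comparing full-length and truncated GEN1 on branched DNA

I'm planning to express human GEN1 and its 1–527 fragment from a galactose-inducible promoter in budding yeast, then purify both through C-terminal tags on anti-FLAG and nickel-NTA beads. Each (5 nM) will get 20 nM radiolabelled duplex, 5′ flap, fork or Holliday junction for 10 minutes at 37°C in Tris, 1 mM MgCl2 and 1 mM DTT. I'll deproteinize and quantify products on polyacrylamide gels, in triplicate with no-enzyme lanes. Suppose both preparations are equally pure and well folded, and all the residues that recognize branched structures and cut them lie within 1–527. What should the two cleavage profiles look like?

The gel reports shortening of the labelled strand or separation of labelled arms, whichever enzyme is responsible. A contaminating yeast nuclease could therefore contribute, and no-enzyme lanes would not reveal it. After two affinity steps, however, enough contaminant to rival 5 nM GEN1 is unlikely. Nonspecific activity would also tend to attack the duplex or produce ladders, whereas GEN1 gives discrete cuts near the branch point. Without active GEN1, all four substrates should remain essentially intact.

Phosphorylation in yeast could in principle lower the signal from the full-length protein, since its long tail offers sites missing from the fragment. The yeast counterpart, Yen1, is indeed inhibited by phosphorylation. Human GEN1, though, is restrained mainly by exclusion from the nucleus, which has no bearing on a purified reaction. To change the profiles, tail phosphates would have to modify much of the preparation and strongly inhibit a core that already contains everything needed for recognition and cutting. There is little reason to expect that, and phosphatase treatment would be warranted only if a clear difference appeared.

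A single time point could also hide modest rate differences if the best substrates are exhausted. With substrate in fourfold excess, extensive cleavage requires turnover, but it may still occur within ten minutes. This limits claims of identical kinetics without affecting which structures are cut.

The two profiles should look essentially alike. Both proteins should cut the Holliday junction by paired incisions to give nicked duplexes, remove the 5′ flap and cleave the fork, while leaving the linear duplex intact. Product sizes should match, and the extents of cleavage should be broadly similar, indicating that residues beyond 527 are dispensable for structure-selective cleavage under these conditions.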